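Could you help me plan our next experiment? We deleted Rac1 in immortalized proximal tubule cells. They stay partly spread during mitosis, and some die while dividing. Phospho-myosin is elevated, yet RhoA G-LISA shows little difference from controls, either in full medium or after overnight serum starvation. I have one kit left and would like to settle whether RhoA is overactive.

Spend the kit on comparing the genotypes in G2, with G1/S and asynchronous cultures beside them. Without Rac1, RhoA can become overactive shortly before mitosis. Your full-medium dishes contained relatively few cells at that stage, and starvation left even fewer.

1. Keep both lines subconfluent in constant serum, and schedule all dishes to finish together.
2. For G2, give about 9 µM RO-3306 for 16–20 hours. For G1/S, give 2 mM thymidine for 16–18 hours, release for 8–9 hours, and block again. Give asynchronous dishes vehicle.
3. Before opening the kit, use DNA content to find the shortest blocks that enrich both lines comparably without killing them.
4. Lyse on ice as the blocks end. Waiting after washout could leave one line in G2 and the other in mitosis. Avoid nocodazole, which holds cells in the phase where yours die.
5. Equalize protein and compare genotypes within each condition over three independent runs, blotting total RhoA and phosphorylated and total myosin light chain too.

The evidence favoring G2 is slim outside collecting duct cells, so keep all three conditions.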